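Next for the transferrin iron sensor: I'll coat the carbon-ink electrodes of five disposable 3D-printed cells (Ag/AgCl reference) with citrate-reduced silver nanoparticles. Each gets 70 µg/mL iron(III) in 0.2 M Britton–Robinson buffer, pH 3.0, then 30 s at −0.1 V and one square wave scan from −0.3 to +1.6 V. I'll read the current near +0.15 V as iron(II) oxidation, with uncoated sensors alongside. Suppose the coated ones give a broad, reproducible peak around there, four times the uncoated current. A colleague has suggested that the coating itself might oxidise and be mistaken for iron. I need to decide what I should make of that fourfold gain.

If I imagine this sensor later failing to track iron, despite five matching peaks and well-behaved uncoated cells, where did I go wrong? The uncoated cells show iron without silver, but nothing shows silver without iron. A consistently applied coating would give a reproducible peak of its own.

Could silver oxidise near +0.15 V? In chloride-free solution against a true Ag/AgCl reference, I would expect stripping somewhat higher, roughly +0.3 to +0.4 V. However, small particles and traces of chloride lower that potential, and a disposable reference exposed to this buffer can shift the scale considerably. A broad silver peak could easily cover my reading. The hold at −0.1 V leaves the silver metallic, and the scan then passes straight through its oxidation.

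Is there enough to matter? Just 0.1 µg of silver is about a nanomole, worth roughly 90 µC. My iron is about 1.25 mM, but it must diffuse to the electrode. Assuming an area of 0.1 cm², I roughly estimate that the hold makes at most one or two nanomoles of iron(II), only some of which is reoxidised. Even a submicrogram coating could therefore supply the extra current. Better electron transfer or greater area might help the iron signal, but that benefit would rely on a metal being consumed in the same region. By +1.6 V it will be largely stripped or converted, and my single scan hides that loss.

I would treat the fourfold gain as most likely dominated by silver oxidation and claim no improvement in iron sensitivity. I would run fresh coated cells in iron-free buffer, expecting much of the peak to remain, and rescan them, expecting it to collapse. Only a steeper iron calibration slope on fresh coated cells would demonstrate enhancement. Otherwise, I would use bare carbon or a coating stable around the iron peak.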